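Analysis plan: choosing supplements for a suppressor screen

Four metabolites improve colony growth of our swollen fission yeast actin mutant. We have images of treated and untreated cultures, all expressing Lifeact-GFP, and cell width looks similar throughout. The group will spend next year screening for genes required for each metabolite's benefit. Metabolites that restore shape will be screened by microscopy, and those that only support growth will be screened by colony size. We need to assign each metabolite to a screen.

No assignment will rest on the existing images. Lifeact alters actin dynamics and can partly correct mutant shape. If both groups started partly rescued, a metabolite that restores shape could be sent to the wrong screen. Dispersed actin patches would not establish that the reporter is neutral.

1. We will first stain untagged cells with calcofluor and separately score width at the septum, septum curvature, septum number and staining intensity. We will measure growth in the same cultures, since rescue on plates may be absent in overnight liquid culture.

2. The deciding comparison will include wild type and mutant, each with and without reporter and metabolite. A more normal shape in the untreated tagged mutant will indicate suppression by the reporter.

3. For each biological replicate, we will calculate:

Rescue = untreated width − treated width

Masking = rescue without reporter − rescue with reporter

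We will report means and confidence intervals across replicates. If the reporter shifts baseline or response, we will rely on untagged cells and examine actin with phalloidin.

4. We will delete an enzyme that degrades each metabolite and measure growth across twofold dilutions. A higher required dose will point to breakdown products, and stronger rescue to the intact molecule. No change will be recorded as ambiguous, because other breakdown steps may suffice.

5. We will repeat the imaging in that background at an effective dose, since degradation can also hide a shape response. Untreated double mutants will be included because the deletion alone may improve morphology.

6. We will supply the breakdown products and, separately, delete the importer. Intracellular action of the intact molecule predicts poor rescue by products and none without import.

Metabolites that correct untagged cells will enter the microscopy screen in the responsive background. Those that improve growth while clearly defective untagged cells stay unchanged will enter the colony screen. Evidence for masking comes from one mutant treated with glutathione, so we will test it for each candidate. Finding it would not prove a shared mechanism.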